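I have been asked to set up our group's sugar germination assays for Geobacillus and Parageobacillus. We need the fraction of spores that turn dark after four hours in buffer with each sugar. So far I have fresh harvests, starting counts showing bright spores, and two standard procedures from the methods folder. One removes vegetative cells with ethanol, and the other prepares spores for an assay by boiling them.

My instinct is to run these back to back, but the cleanup is already an activation. Boiling afterwards can push germination down to 5% or less, however I rinse in between, and good sugars would look useless.

I must pick one. I can use 50% ethanol for an hour at 25 °C with four water washes afterwards, or take water-washed spores through 100 °C for 30 minutes and onto ice. I'll choose ethanol. Since the evidence is narrow, I'll also check our strains with neither treatment, each alone, and ethanol then heat.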